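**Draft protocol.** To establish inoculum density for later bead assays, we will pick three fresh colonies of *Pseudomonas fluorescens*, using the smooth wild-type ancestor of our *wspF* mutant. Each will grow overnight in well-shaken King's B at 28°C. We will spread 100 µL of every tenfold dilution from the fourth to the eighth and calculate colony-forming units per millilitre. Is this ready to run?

**Comments.** Overcrowded plates are the obvious concern, but your dilution range covers that.

Growth before measurement can also change a population, if the starting type bears a load that variants can drop. Bacteria marked by a DNA-editing enzyme can lose their share of a culture, probably because the edits slow them. Similarly, a wrinkly *wspF* mutant can give 20–40% smooth colonies after an overnight and a day on beads, probably by escaping excess matrix production, so it needs scoring at both stages.

You, though, are growing the wild type, with no excess matrix to escape. One shaken overnight from a fresh colony is the standard condition for an ordinary viable count. Go ahead as written.

1. Grow the three cultures, mix, dilute and plate.
2. Count all colonies on plates bearing 30–300.
3. Multiply by the dilution factor and divide by 0.1 mL.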